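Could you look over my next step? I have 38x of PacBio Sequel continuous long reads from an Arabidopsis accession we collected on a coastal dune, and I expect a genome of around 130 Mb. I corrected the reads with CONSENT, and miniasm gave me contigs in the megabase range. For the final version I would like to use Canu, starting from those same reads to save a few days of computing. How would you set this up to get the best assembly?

Spend the extra days and start Canu from your uncorrected subreads:

`canu -p dune -d dune_raw genomeSize=130m -pacbio raw.fastq.gz`

Your good miniasm result does not show that the CONSENT reads will suit Canu. With its own correction skipped, Canu could return an NGA50 of only tens of kilobases and leave out roughly a third of your genome. The cause is unsettled, so I would not count on relaxed overlap settings to rescue it.

While that runs, assemble the raw reads with miniasm and polish the contigs, for example with Racon. Correcting beforehand sometimes breaks up miniasm assemblies as well, and you have no baseline yet.

Then put both new assemblies beside your existing one. Compare NGA50, misassemblies and base accuracy, and check that both the total length and the sum of contigs above 50 kb are near the expected size. Watch for miniasm overshooting.

Keep your current draft, because it may still win. Evidence from real reads is sparse, and simulations can favor Canu unduly, so let your own comparison decide.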